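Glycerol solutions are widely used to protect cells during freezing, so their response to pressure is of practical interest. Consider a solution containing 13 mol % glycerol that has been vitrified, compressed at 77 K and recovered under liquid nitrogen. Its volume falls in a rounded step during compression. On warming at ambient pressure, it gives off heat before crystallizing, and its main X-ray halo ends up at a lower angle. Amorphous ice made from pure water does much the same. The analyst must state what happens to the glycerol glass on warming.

Two processes can produce these observations. The sample may convert between two distinct glasses, which is a polyamorphic transition. Alternatively, a single solute-dominated glass may become mobile and shed its densification, which is structural relaxation. Their end states can look alike, so the deciding question is whether the dense and expanded states have different glass transitions.

1. Prepare a concentration series that includes pure water and a concentrated glycerol reference.

2. Pressure-anneal to expose the dense state's glass transition. A starting recipe, borrowed from LiCl solutions, is to warm to 175 K at 1.9 GPa, decompress at 140 K to 0.15 GPa, and quench.

3. Heat in the calorimeter just past the first exotherm, avoiding crystallization. Anneal near 128 K for 30 minutes to bring out any weak low-density glass transition, then cool and rescan. Glycerol may need adjusted temperatures.

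4. Magnify and compare both scans. This step matters most. A separate, lower transition in the first scan supports polyamorphism. One large transition shared by both scans, resembling the concentrated reference, indicates relaxation. A large transition in the rescan alone can occur with either process.

5. Vary the heating rate q over 10–50 K/min and fit ln q = constant − E/(R·Tg), where Tg is the onset and R is the gas constant. Expect an activation energy E of roughly 20–40 kJ/mol for water-like glasses and 60–90 kJ/mol for solute-dominated ones.

6. Record diffraction about every 2 K. A jump with coexisting halos supports polyamorphism, while drift over about 10 K favors relaxation. Broad, overlapping halos can imitate drift, so require agreement with calorimetry.

If relaxation is indicated, report that the glass relaxes continuously toward its ambient-pressure structure, and avoid calling the product low-density amorphous ice. Composition cannot decide this case, because glycerol's crossover is estimated at 10–15 mol %. Results also vary among laboratories, so verify these criteria across your own series.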